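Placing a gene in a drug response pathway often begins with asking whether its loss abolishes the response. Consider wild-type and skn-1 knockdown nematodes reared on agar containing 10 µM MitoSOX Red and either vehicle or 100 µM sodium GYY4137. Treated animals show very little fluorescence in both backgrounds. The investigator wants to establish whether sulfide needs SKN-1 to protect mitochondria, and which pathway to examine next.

A hasty analysis would declare protection independent of SKN-1, although protection may never have been measured. GYY4137 can quench MitoSOX on the plate, darkening animals of any genotype. The pathway question must wait for a trustworthy stain.

Because this interference is only sparsely documented, examine it without animals. Compare seeded plates carrying vehicle, donor, dye with vehicle, and dye with donor. Repeat in buffer with a superoxide source, since unoxidized dye is faint. Divide the donor-plus-dye signal, less its donor blank, by the vehicle-plus-dye signal, less its vehicle blank. A quotient below one beyond replicate variation rules out co-exposure.

Then pilot separate staining in both backgrounds. Treat without dye, wash three times in M9, and stain briefly in darkness on donor-free plates containing 10 µM MitoSOX. Allow an hour on plain seeded plates before imaging at fixed settings. Check donor carryover and membrane potential, and corroborate decreases with another redox readout. Only then compare the donor's effect between backgrounds. A response that weakens after knockdown would support a role for SKN-1.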